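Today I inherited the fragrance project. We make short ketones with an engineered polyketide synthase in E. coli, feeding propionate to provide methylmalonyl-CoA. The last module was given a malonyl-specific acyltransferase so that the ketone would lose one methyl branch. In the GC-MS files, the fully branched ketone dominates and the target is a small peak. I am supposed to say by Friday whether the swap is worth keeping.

What did that module have available to load? These cells get plenty of methylmalonyl-CoA but keep malonyl-CoA low, so a good swap could give exactly these traces. Friday's answer is "undetermined". I will add matC and matB for malonate uptake and activation, then feed 20 mM neutralized malonate alongside the propionate. That can move a product ratio over a hundredfold, though I cannot assume it will for our ketones. I will run both hosts with and without malonate, check that the target's own titre climbs, and decide from the supplemented matBC cultures.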